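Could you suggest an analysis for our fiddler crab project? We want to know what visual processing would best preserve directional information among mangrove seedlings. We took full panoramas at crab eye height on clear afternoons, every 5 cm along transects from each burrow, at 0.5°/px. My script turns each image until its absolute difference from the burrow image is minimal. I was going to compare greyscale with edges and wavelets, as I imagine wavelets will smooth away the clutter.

Add a condition in which sky pixels become zero in both images and everything else stays unchanged. Check that the mask excludes glinting mud and reduces skyline contrast. Bright sky probably ties raw matching to nearby seedlings, and your filters remove uniform sky automatically, which flatters them. Masked pixels may equal or overtake them, so claim a processing benefit only against that condition.

Then repeat at 1, 2 and 4°/px. I would expect any wavelet lead to come from fine, distant detail and to fade with blurring. Mudflats may behave differently, and this series will let you check.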